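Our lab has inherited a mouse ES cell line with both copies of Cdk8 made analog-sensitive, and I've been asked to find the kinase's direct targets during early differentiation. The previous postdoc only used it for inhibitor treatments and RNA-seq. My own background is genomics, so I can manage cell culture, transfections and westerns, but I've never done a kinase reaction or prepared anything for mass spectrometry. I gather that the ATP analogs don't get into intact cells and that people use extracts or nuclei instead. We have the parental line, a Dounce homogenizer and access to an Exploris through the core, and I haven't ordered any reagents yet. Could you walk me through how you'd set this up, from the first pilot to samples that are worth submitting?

I'd label nuclei with a bulky ATPγS analog, optimize by western, then capture thiophosphopeptides. Order N6-benzyl, phenylethyl and furfuryl ATPγS, p-nitrobenzyl mesylate (PNBM), thiophosphate ester antibody, iodoacetyl agarose and Oxone.

At your chosen differentiation time, swell cells in cold hypotonic buffer, Dounce until about 90% stain with trypan blue, and wash. Resuspend two million nuclei in 100 µL of 20 mM HEPES pH 7.5, 100 mM potassium acetate, 10 mM MgCl2, 1 mM GTP, 100 µM ATP and 100 µM analog, with protease inhibitors. After 20 minutes at 30°C, add 20 mM EDTA, alkylate with 2.5 mM PNBM for an hour at room temperature, and blot.

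Compare each analog in mutant, parental and inhibitor-treated mutant nuclei. Raise GTP if background dominates. A knock-in that works for inhibition can still label too weakly for mapping, so if signal is weak, express extra tagged Cdk8-AS in your line and confirm by immunoprecipitation that it binds cyclin C and MED12, or try nuclear extract.

Once mutant-specific bands reproduce, scale to 1 to 2 mg protein. Omit PNBM and iodoacetamide, which block capture, and use TCEP instead of DTT. Denature, digest with trypsin, desalt, bind to beads overnight in darkness, wash, elute with fresh 1 mg/mL Oxone and desalt immediately. The core then searches for ordinary phosphopeptides.

Submit one mutant and parental pair and look for known substrates before committing to three independent differentiations. Prioritize mutant-specific sites that also fall after brief inhibition in the original knock-in cells, especially if you used extra kinase, which can label nonphysiological targets.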